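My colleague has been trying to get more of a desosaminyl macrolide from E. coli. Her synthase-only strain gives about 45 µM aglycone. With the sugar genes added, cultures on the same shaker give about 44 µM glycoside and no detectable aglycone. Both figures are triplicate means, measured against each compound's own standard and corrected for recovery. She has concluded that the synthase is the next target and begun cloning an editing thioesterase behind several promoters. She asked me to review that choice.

Her choice is sound. An absent aglycone peak misleads when introducing the sugar pathway has itself driven down polyketide production. The cells then glycosylate all of a much smaller amount, and deleting pathways that compete for the TDP-sugar precursor can repay far more than synthase work. The sign is a molar total well below that of the strain without sugar genes.

Here, glycoside plus free aglycone divided by the synthase-only output is (44 + 0)/45, or essentially one. The cultures were matched and both compounds properly quantified, so there is no lost output to recover. Sugar supply is keeping pace, and host deletions need not delay her.

She should finish the promoter series, grow each version beside the current producer in biological triplicate, and keep whichever gives the most glycoside. A modest gain, probably under twofold, is a reasonable hope. If her synthase has substituted docking domains, restoring the native ones is a sensible follow-up. Her existing measurements, repeated on the improved strains, will show whether glycosylation continues to keep up.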